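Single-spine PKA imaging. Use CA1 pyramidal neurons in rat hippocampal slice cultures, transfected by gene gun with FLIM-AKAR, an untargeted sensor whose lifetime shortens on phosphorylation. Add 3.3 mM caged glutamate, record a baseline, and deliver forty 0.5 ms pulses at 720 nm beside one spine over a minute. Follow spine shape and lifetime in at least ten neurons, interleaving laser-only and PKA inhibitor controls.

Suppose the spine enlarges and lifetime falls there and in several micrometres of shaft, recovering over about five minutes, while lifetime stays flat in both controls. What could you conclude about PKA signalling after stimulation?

The shorter lifetime reports sensor phosphorylation. The flat laser-only control argues against a light artefact, and the inhibitor control ties the change to PKA.

Could phosphorylated sensor simply be trapped in the spine, making brief activity look prolonged? It would have to stay there for minutes. An untargeted soluble protein of this size typically exchanges across the spine neck in roughly a second or a few seconds, so even a tenfold slowing after stimulation would fall well short. The shaft, which has no neck to confine the sensor, also shows the response. Trapping is therefore not a credible explanation for the time course, which reflects the balance of PKA and phosphatase activity as seen by a mobile reporter.

Glutamate stimulation that enlarges a single spine transiently raises PKA signalling. The resulting phosphorylation is not confined to that spine, but extends over several micrometres of neighbouring dendrite and returns to baseline in about five minutes.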